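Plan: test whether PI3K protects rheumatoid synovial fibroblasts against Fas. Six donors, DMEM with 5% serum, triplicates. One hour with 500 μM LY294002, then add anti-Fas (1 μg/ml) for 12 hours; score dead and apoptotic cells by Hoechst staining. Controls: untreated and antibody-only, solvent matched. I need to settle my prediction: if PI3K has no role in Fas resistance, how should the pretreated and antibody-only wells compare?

Predicting equal death under the null hypothesis assumes that LY294002 does nothing relevant except inhibit PI3K. The usual protocol relies on concentrations of about 10 to 50 μM, often in established cell lines, and its selectivity is imperfect even there. The planned 500 μM is ten to fifty times higher. At that level the compound should also substantially inhibit mTOR, CK2, DNA-PK and BET bromodomain proteins, and it may precipitate. Primary synovial fibroblasts are relatively resistant to apoptosis, but they depend on these targets too, and binding by 5% serum is unlikely to absorb such an excess.

The first risk is direct toxicity. With no washout, the cells receive 13 hours of exposure. Because antibody alone usually kills only a minority of these cells, drug-induced death of even roughly 10 to 20% could look like convincing sensitisation, and that much is quite plausible at this dose. Counting dead as well as apoptotic cells includes nonspecific killing in the score. Solvent matching controls only for the solvent, and no planned well reveals what the drug does alone.

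The second risk is true sensitisation through the wrong target. CK2 restrains death-receptor signalling, and disrupted transcription or translation can deplete short-lived protective proteins such as c-FLIP and Mcl-1. Even a greater than additive effect would therefore not identify PI3K at this concentration.

The pretreated wells should be expected to show more death than the antibody-only wells, possibly much more, even if PI3K has no role in Fas resistance. The plan as written cannot separate the hypotheses. LY294002 should be titrated to the lowest concentration that suppresses Akt phosphorylation, probably 10 to 50 μM, with inhibitor-only wells at each dose and confirmation by a more selective, unrelated PI3K inhibitor. The null prediction is then that antibody kills the same fraction of otherwise surviving cells with or without inhibitor.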